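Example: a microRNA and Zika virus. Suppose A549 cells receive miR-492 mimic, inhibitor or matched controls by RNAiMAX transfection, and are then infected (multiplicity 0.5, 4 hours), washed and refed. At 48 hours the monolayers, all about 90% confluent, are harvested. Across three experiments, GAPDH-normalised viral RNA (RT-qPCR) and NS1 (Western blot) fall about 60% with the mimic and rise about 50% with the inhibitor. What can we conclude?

The obvious reading is that miR-492 restricts Zika virus in these cells, since adding it lowers viral RNA and protein, while blocking the cells' own supply raises both.

Could the transfections simply be changing how many healthy cells there are to support the virus? For cell death to explain a 60% fall, the mimic would have to do substantial damage, which should leave a visibly thinner monolayer by 48 hours. Yet every condition is about 90% confluent. Both readouts are also normalised to GAPDH, so modest differences in cell number largely cancel, and the matched controls share any stress from RNAiMAX. Nor is better survival a plausible source of the inhibitor's 50% rise, because its controls show no obvious cell loss to rescue.

The first reading therefore holds. miR-492 reduces the accumulation of Zika RNA and NS1 in A549 cells, and the inhibitor result indicates that its normal level already restrains infection. Whether it acts on the viral genome or through a host transcript is the next question.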